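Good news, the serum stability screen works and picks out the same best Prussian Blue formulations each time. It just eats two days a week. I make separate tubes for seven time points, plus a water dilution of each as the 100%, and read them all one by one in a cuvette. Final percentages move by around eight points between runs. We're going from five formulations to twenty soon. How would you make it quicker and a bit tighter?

Move to a 96-well plate and reread the same wells at all seven time points. Twenty formulations in triplicate fit on one plate, and each read takes minutes.

1. Prepare one mix per formulation in prewarmed serum medium and dispense 200 µL per well with a multichannel, aiming for an absorbance of 0.5 to 1. Reverse pipetting limits bubbles.

2. Use each well's immediate reading in serum as its 100%. This cancels dilution error and removes the water tubes, a likely source of your scatter. Percentages will probably rise, because pH 7.4 reversibly shifts and lowers the band within seconds, which a water reference counts as degradation.

3. Include serum blanks and one reference formulation every run, using aliquots of a single serum lot. Check that the pH holds steady, since drift also changes absorbance.

4. Keep the plate sealed and humidified at 37 °C, with water in unused edge wells. Remove the seal for reading, since condensation distorts absorbance.

5. Shake briefly, read at your usual wavelength and subtract that time point's blank.

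Run your current five formulations both ways once to confirm that the ranking holds. If it does, you could screen with just the initial, one middle and final readings, saving full curves for the finalists.

Without a plate reader, incubate each replicate in a capped disposable cuvette and reread that, which still removes most of the preparation.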